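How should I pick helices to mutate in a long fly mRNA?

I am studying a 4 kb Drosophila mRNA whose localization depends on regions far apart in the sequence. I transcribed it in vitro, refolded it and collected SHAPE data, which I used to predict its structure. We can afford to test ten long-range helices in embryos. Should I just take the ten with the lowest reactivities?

Best answer: First fold the sequence again without SHAPE. Your data describe the dominant refolded conformation, where a transient or protein-dependent pairing may be open. The usual restraint, 2.6 × ln(reactivity + 1) − 0.8 kcal/mol, penalizes pairing above a reactivity of about 0.36, so it can hide the helix you want. Extra sampling or small parameter changes may not bring it back.

Run both folds at full length with no distance limit, and sample suboptimal structures. Sort the long-range helices into shared, SHAPE-only and thermodynamics-only classes. Rank by pairing probability within each, since averaging buries helices unique to one fold, and take perhaps four, three and three. Keep thermodynamics-only candidates even when a strand is reactive or has a local partner.

Mutate each strand, then combine the mutations to restore pairing. With localization expressed as a fraction of wild type, a double mutant clearly above both singles and their product supports the helix.

The evidence for this approach is thin and the split is untested, so track which classes give rescue.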